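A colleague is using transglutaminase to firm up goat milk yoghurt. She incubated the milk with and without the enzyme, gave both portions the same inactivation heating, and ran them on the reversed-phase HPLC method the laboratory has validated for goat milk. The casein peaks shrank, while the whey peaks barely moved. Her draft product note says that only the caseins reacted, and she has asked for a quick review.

The chromatograms support casein conversion, but the word "only" needs more evidence. In cross-linked cow milk, whey peaks can even grow as the monomers decline, probably because reaction products elute at the same times. Her steady peaks could therefore be a loss and an overlap cancelling out. Validation on ordinary goat milk never tested for those products. How large the effect is in goat milk is uncertain, so she should check directly.

She should prepare milk at 0, 1, 2 and 3 U/g protein with matched heating, plus an unheated portion. All five go on a non-reducing 4–20% SDS-PAGE gel beside milk protein standards. Because the gel separates by size, linked proteins move away from the monomer positions. Whey bands that weaken as the dose rises indicate modification, and calibrated densitometry can put a percentage on it. Trying another reversed-phase column would not settle the matter, since it may simply move the overlap.

For now, her note should give the peak areas and say that whey protein preservation has not been confirmed.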